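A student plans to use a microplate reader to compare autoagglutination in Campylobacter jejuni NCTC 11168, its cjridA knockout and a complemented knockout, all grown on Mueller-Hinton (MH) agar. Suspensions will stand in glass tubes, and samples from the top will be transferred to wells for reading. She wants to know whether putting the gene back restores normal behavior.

1. What would most people try first, and why might it fail?

They would use PBS and read whenever convenient. Yet PBS and plain MH appear to miss this knockout's partial flagellar defect, as does waiting 48 hours, though the support is just anecdotal. Changing the reader cannot recover a difference absent from the tubes.

2. What should she do?

She should use MH with 0.002% Tween-20, where the knockout dependably settles less at 24 hours. She prepares 5 mL at a cuvette OD600 of 1.0, removes the top 1 mL, and leaves the rest undisturbed in air at room temperature. At 24 hours she samples the top 1 mL again. Reading equal well volumes and subtracting blanks, she calculates 100 × (1 − final/starting). An aflagellate pseC mutant runs alongside.

3. When can she claim restoration?

Settled wild type and suspended pseC cells are insufficient, because they don't guarantee that a partial defect shows. She should claim it only if the knockout falls between them and the complemented strain returns toward wild type.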